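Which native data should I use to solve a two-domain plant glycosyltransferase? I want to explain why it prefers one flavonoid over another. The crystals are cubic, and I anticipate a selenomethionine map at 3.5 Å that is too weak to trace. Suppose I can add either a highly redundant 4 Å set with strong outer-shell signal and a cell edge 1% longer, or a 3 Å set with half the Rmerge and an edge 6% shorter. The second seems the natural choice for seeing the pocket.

Use both, beginning with cross-crystal averaging against the 4 Å set, provided it is non-isomorphous. In at least one cubic two-domain protein, that kind of partner makes a domain identifiable, while the sharper, shrunken kind reportedly gives uninterpretable maps. Confirm the choice for your enzyme by comparing connectivity with each partner and with none, keeping the mask and protocol fixed. If the close cell wins, run molecular replacement in the 3 Å crystal with each domain's averaged density separately. Build your pocket there once the combined phases show both domains clearly.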